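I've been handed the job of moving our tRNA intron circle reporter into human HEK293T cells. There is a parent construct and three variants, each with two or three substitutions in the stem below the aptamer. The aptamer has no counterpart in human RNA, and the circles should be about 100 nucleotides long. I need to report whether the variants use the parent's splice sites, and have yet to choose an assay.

Confusion with native introns would be the first worry, but the aptamer lets me pick out ours.

A urea gel would be quickest, though I'd be using an indirect sign of length on molecules that differ in other ways. Wherever denaturation is incomplete, shape helps set the pace. These stem changes will be sealed into a very small ring, so a difference in folding could masquerade as extra nucleotides, and I'd report a displaced cut that doesn't exist.

The fly version can run slower after a few substitutions with its junction unaltered, and can show paired bands with only one junction sequence. That is probably conformation or modification. I can only suspect the same in human cells, so my assay has to distinguish it from real miscutting.

I'll put divergent primers in the aptamer, run RT-PCR on all four constructs, and sequence several clones apiece. Then I'll align each to its own precursor and look for exon bases gained or intron bases lost. Any gel shift goes down as "cause undetermined" until I have those junctions.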